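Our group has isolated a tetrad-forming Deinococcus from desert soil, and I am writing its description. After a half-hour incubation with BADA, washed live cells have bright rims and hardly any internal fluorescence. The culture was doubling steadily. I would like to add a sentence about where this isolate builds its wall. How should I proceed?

Locate the septa with Nile Red before writing that sentence. In live D. radiodurans, a similar BADA pulse leaves septa essentially unstained although they grow, so bright rims cannot establish exclusively peripheral synthesis. Evidence is narrow, and your isolate may differ.

View the two channels separately just after washing. If red partitions lack green, grow the culture without BADA for one doubling. Provided growth is normal and the label stays put, compare green and red-only lengths of the original wall at matching stages, excluding new septa. Report growth wherever length increases.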